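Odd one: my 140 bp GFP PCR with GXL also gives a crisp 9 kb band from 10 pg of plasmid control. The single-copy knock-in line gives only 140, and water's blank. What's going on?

Most likely GXL is copying all the way around your plasmid. If the control is about 9 kb, that band is the whole plasmid plus 140 bp, made by your normal primers at their correct sites. On a circle, extension can carry on past the other primer site and through the backbone. The resulting long strands overlap across the GFP target, so they can anneal, fill in and amplify. Any plasmid dimer in the prep gives the same product directly, with the forward primer in one GFP copy and the reverse in the next.

Your other lanes fit nicely. The single-copy knock-in has neither a circle nor a second GFP copy, so it can only give 140 bp, and the blank water argues against contaminated reagents. It isn't the input plasmid you're seeing either, since 10 pg is far too little to show on a gel. GXL is built for long targets and can manage 9 kb in less time than the standard protocol suggests.

To confirm, cut a little plasmid with an enzyme that cuts the backbone but not the amplicon, dilute it back to 10 pg, and amplify it beside uncut plasmid. The 9 kb band should disappear or fade sharply while the 140 stays. If the plasmid is much larger than 9 kb, consider a second priming site instead, and check the map for one or try annealing a few degrees higher.

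To get rid of it, drop the extension to 5 to 10 seconds, use the linearised control, or switch to ordinary Taq, which is plenty for 140 bp. You can also use less plasmid and fewer cycles, since 10 pg is about a million copies, compared with roughly 15,000 in 100 ng of DNA from a diploid mammalian line with one insertion.

If this is just a presence or absence screen, your knock-in result stands and you can safely ignore the extra band.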